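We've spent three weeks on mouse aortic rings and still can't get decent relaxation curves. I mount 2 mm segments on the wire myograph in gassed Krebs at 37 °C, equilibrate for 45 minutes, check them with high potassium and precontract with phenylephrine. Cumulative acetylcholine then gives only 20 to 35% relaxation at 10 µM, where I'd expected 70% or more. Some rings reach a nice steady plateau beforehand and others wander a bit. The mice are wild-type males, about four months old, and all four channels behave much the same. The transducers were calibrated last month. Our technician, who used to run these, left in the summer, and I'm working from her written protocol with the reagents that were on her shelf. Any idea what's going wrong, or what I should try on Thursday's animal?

My best bet is endothelial damage during dissection or mounting, which is very common when the prep changes hands. Rings still contract well but relax poorly on every channel. On Thursday, dissect in cold Krebs, handle the aorta only by its fat or ends, and avoid stretching it or flushing it forcefully. Discard the handled ends and keep the wires from scraping the lumen.

Next is the acetylcholine, because the powder is hygroscopic and old solutions hydrolyze. Get an unopened or recently proven bottle, make a 100 mM stock in water, and dilute it that morning on ice. Fresh carbachol is a good substitute.

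Third is excessive precontraction, which blunts relaxation. Titrate phenylephrine to 50 to 70% of its own maximum, usually with 0.1 to 1 µM, and wait for a plateau. Make it fresh, along with the Krebs, since oxidized phenylephrine may contribute to the wandering. Check that the protocol doesn't include L-NAME or a denuding step left over from another experiment.

To separate these, mount four thoracic rings, ideally with two prepared by someone experienced. Set resting tension to your normalized value, or about 5 to 10 mN. Run old and new acetylcholine from 1 nM to 10 µM on each ring, varying the order and washing for 30 minutes between curves. Finish with 10 µM sodium nitroprusside, freshly made and protected from light.

If only the new acetylcholine works, it was the reagent. If both fail but nitroprusside gives nearly full relaxation, the endothelium is the problem, especially if your colleague's rings work. If nitroprusside is weak too, reduce the precontraction and check that the gassed Krebs is at pH 7.4. Should tone keep wandering, try U46619 at about 10 to 30 nM.

If you're still stuck, send the technician a video of your mounting, since handling details rarely make it into a protocol. Once it works, screen every ring and require about 70% relaxation.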